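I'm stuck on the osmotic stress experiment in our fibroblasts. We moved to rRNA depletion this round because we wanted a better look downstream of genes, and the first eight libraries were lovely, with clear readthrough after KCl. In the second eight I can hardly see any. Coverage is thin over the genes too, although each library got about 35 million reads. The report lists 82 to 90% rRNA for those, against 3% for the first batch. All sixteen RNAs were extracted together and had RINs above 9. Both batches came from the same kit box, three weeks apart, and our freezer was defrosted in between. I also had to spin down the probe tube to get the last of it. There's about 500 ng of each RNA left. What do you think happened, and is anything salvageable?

The rRNA depletion failed in the second batch, and you have enough RNA to redo it. At 82 to 90% rRNA, you have only about 3.5 to 6 million useful reads per library, against 34 million before. That explains the thin gene coverage, and weak downstream signal would disappear first.

There are three plausible causes:

- Most likely, the reactions got too little probe, given that you were scraping the bottom of the tube. Use fresh probes and make a master mix with 10% excess.
- A reagent may have suffered during the defrost, particularly RNase H if your kit uses it. DNA probes tolerate thawing much better than enzymes do. Ask where the box was kept.
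- Less likely, the hybridization or digestion went wrong. Check the cycler program, including the slow cooling ramp and heated lid.

I'd buy a fresh depletion kit, which covers the first two causes without spending samples to separate them. Test it on spare fibroblast RNA, measuring 18S and 28S against a housekeeping mRNA by random-primed RT-qPCR before and after depletion. Look for a relative shift of roughly seven cycles or more.

Then recheck the integrity of your eight RNAs, especially if they were in that freezer, and remake the libraries from 200 to 250 ng each, provided your kit allows it. That leaves a second attempt. Adjust PCR cycles for the input, and run a shallow sequencing check before paying for full depth. If batch and treatment overlap, also remake a control and a KCl sample from the first batch. Stay with depletion, since poly(A) selection can underrepresent readthrough RNA.

Meanwhile, pool the existing second-batch reads by condition and compare the 5 to 10 kb downstream of your best readthrough genes with their gene bodies. You may well see the effect already. Sequencing those libraries deeper is a last resort, because you'd need six to ten times the reads and their complexity may be poor.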